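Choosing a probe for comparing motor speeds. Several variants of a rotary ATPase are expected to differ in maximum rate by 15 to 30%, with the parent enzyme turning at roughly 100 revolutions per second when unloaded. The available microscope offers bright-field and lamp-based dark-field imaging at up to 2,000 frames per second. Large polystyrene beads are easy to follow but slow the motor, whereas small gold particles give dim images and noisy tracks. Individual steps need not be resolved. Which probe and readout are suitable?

Use gold particles of about 80 nm in dark-field, and measure mean rotation rate from each track's power spectrum. In this size range, scattering rises roughly with the sixth power of diameter and drag only with the cube, so 80 nm gold is tens of times brighter than 40 nm while remaining a light load. For an F1-like torque of 40 pN nm, the estimated slowing is around 5%. Large polystyrene beads make speed depend mainly on torque and drag, which could hide your differences.

Attach streptavidin-coated gold to the biotinylated rotor and record for 5 to 10 seconds at 2,000 fps, giving about 20 frames per turn. Use an oil dark-field condenser, an objective aperture set below the condenser's, clean coverslips and filtered buffers. Work at saturating MgATP, typically 2 mM with a regenerating system, and check that doubling it makes no variant faster. Fit a heat filter and hold the sample within about half a degree, since a few degrees can mimic a variant's effect.

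Track every particle's centroid and compute the two-sided power spectrum of x + iy, excluding long pauses by one fixed rule. Subtract reverse from forward power to cancel nonrotational noise, and take the peak's center as the speed. Accept particles whose forward excess passes a threshold that almost none reach without ATP. Don't require a visible circle, since that discards real rotors and can favor slow ones, possibly by as much as your variants differ. Cross-check against turn counting on clean tracks only, because noisy ones lose turns.

Start with 20 to 30 molecules per variant across at least three chambers, ideally from two preparations, and run the parent each day. With 15% scatter between molecules, that gives standard errors near 3%.

Before committing, compare the parent on 60 and 80 nm gold. Matching speeds show that drag is negligible. If 60 nm is clearly faster, use it. If 80 nm is still too dim, try 100 nm and accept slight compression of the differences. Reject unusually bright spots, which are often aggregates.

If you only need a ranking, a bulk NADH-coupled ATPase assay is quicker, although inactive or inhibited enzyme lowers its apparent rates.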